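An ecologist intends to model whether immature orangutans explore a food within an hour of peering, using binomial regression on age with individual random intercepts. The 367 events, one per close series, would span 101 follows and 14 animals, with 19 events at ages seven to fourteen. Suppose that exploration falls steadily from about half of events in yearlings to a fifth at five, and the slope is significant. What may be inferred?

Binomial regression was built for independent yes-or-no trials, so I ask whether peering events behave like those. Bouts close together could share one episode of exploration, but counting each series once removes much of that duplication, and random intercepts handle stable differences between animals. Events within a follow may still be correlated. With about 3.6 per follow, a correlation of 0.1 would widen standard errors by roughly 12%, which threatens only a marginal result.

The method also needs data across the range being described. Nineteen events say little about ages seven to fourteen, but the stated decline lies between one and five, within the ages supplying most observations, so that thin tail is unlikely to have created it.

Finally, each trial here follows peering, so nothing measures how much these animals would have explored anyway. That limits a causal claim without undermining the age pattern.

I would infer that the probability of exploring a food within an hour of peering declines through early immaturity, from about half to a fifth by five. This fits peering and practice being most closely associated while diets are being learned. Showing that peering prompts exploration, or that its influence weakens with age, would require matched periods without peering.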